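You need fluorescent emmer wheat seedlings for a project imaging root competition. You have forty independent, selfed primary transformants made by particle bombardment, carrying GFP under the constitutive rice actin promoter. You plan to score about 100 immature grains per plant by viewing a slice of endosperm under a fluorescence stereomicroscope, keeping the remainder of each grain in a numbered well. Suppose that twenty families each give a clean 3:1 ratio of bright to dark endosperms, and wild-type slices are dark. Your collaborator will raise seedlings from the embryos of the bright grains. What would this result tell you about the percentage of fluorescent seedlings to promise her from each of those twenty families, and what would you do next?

The endosperm and embryo of a grain arise from genetically matching nuclei, so a bright endosperm should almost always accompany a transgenic embryo. A 3:1 ratio fits one expressing locus, with about one third of the bright grains homozygous and two thirds hemizygous. Triploid dosage may vary the brightness, but the clean ratio suggests that few carriers are missed. Cutting and grain tissues can produce autofluorescence, which the dark wild-type slices exclude as the source of the signal.

Bombardment, however, often delivers several linked or rearranged copies. Such a locus segregates as one Mendelian factor while also being a target for silencing. Additional silent insertions could go uncounted and suppress the active one. Endosperm is a terminal tissue with its own, generally less methylated, epigenetic state, so expression there does not establish that the locus will be active in the embryo or remain so after germination.

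The rice actin promoter normally works in cereal roots, but it gives no protection against silencing or position effects. Each family is a separate insertion event, and homozygotes may behave differently from hemizygotes. Twenty identical endosperm ratios could therefore conceal families with uniformly bright, partly bright and dark roots. In a competition image, a dark transgenic root could be missed or assigned to the wrong plant.

Slicing immature grains also removes reserves and admits microbes. Ordinary embryo culture handles this, and losses would chiefly affect the number of seedlings.

Nearly all seedlings from bright grains should carry GFP, but promise no fluorescent percentage yet. Silencing is a real risk whose size these data cannot reveal. Raise about thirty bright-grain embryos per family and score their roots beside wild type at the intended imaging age, then supply families with uniformly bright roots, quoting their measured percentages.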